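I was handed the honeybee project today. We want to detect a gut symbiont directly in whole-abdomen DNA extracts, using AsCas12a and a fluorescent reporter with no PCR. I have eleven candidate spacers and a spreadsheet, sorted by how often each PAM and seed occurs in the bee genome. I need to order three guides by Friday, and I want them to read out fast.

The bee genome is AT-rich, so this sorting will favor GC-rich seeds, which may be more inhibited. Background DNA slows guides by severalfold different amounts even at equal decoy counts, so I need composition too.

I'll score the first eight spacer bases on the guide strand, wanting at least five purines and then little GC. Pyrimidine-rich seeds go last, particularly those full of uracil, since they tend to be delayed most. These rules are untested in biased genomes, so I'll time my three picks in bee DNA before committing.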